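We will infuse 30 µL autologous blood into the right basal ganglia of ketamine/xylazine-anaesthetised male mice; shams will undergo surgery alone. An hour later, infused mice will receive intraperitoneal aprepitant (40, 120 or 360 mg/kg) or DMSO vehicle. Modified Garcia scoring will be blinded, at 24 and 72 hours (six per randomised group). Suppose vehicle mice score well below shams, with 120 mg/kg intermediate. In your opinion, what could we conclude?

I'll start with what separates vehicle mice from shams: they receive both blood and DMSO, so the solvent doesn't cancel in that comparison. Could it explain the deficit? Large DMSO doses can depress activity, and dissolving the top aprepitant dose, about 9 mg per mouse, may take an appreciable volume. But the solvent would have to cause marked impairment one to three days after a single injection. Meanwhile, 30 µL of blood is a large lesion in a mouse striatum, quite sufficient to lower the score. I'd expect any solvent contribution to be minor at a tolerated dose, and left-sided deficits on the limb and sensory items would support that, since systemic DMSO wouldn't favour one side.

Between drug and vehicle groups, the lesion, anaesthetic and injection are shared. Provided the DMSO volume and concentration match, its effect should largely cancel, so it wouldn't create an apparent benefit.

Anaesthesia might cancel less perfectly, because aprepitant can inhibit CYP3A and so slow ketamine clearance. However, it arrives an hour after infusion, when anaesthesia is already waning, and scoring comes many ketamine half-lives later. Lingering sedation would also lower scores rather than raise them.

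I'd conclude that the haemorrhage model produced a neurological deficit and that 120 mg/kg aprepitant partly reduced it, provided the direct comparison with vehicle supports the difference. That would be evidence of better early function in male mice. It wouldn't establish an NK1-mediated mechanism or lasting recovery, and whether 120 mg/kg is the best dose depends on the 40 and 360 mg/kg results.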